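Dear colleague,

A microbiologist would naturally assume that a Malassezia yeast which stays pale on the traditional Tween 80 agar is a poor pigment maker. Yet it may brown well on other media, possibly because that agar has no added sulfur. Whenever an ingredient is lacking, a capable cell can hide what it does. That brings me to your plan.

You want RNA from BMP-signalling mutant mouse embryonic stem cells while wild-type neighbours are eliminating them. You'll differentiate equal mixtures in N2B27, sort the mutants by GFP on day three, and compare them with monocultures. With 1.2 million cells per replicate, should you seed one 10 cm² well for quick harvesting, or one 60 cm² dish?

The small well concentrates demand in little medium. It could become your Tween agar, with elimination as the missing colour, and you would sequence cells that were hardly competing.

What the yeast can't tell you is that scarcity protects these mutants. They survive through a stress response driven by ATF4, which extracellular proline represses, and dense cultures probably exhaust their proline.

Take the dish, which gives 20,000 cells/cm². Match the monocultures to that density, and change a fixed volume of medium containing 0.2 mM proline daily. Labs differ on the density effect, so try both formats before sequencing. Look for mutant ATF4 that is high alone and low in coculture on day three, followed by reduced mutant expansion on day four.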